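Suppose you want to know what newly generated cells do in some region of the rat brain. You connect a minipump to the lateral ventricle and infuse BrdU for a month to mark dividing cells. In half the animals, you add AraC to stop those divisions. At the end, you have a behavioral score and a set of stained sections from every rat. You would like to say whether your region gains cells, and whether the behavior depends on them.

A count of labeled cells reflects both how many cells divided and whether the label reached them while they were dividing. From the ventricle, BrdU mainly reaches periventricular progenitors, and the same holds for AraC. The likely explanation is that both are cleared before they penetrate far. In a lateral structure such as the medial amygdala, even a month of infusion appears to give neither labeling nor suppression.

You can see the two mistakes waiting for you. You might read empty sections as an absence of new cells, and you might read intact behavior as proof that new cells are dispensable.

So begin with the birthplace of your cells. For a periventricular hypothalamic nucleus, one pump carrying both drugs is appropriate. For a lateral region whose progenitors have not been located, presume that they are out of reach.

In that case, omit BrdU from the pump and give every animal a daily intraperitoneal injection across the treatment window. General practice suggests 50–200 mg/kg. Use as little as gives dependable counts while preserving growth, and remember that you are sampling divisions, so the numbers are relative.

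Now comes the step that matters most. Changing the label's route has done nothing for the inhibitor. Before your main experiment, compare AraC with vehicle in BrdU-injected rats. Count your target and a periventricular positive control, such as the anteroventral periventricular nucleus. In each, divide the mean AraC count by the mean vehicle count and subtract the answer from one. That is your knockdown.

Knockdown in both places lets you continue. Knockdown in neither sends you back to delivery and dose. Knockdown in the control alone means that a working pump is probably missing your progenitors, so either validate a local infusion or choose another target.

How far is too far? The evidence is preliminary and gives no boundary. Run this comparison for your own region, dose and species.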